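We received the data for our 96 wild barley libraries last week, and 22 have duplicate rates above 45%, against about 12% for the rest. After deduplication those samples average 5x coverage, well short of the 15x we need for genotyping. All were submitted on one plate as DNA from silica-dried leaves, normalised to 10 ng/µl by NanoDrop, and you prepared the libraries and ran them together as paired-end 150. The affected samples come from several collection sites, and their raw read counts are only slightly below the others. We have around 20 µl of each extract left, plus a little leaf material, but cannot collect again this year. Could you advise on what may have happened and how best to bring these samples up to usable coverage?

The likeliest cause is too little usable DNA entering those 22 libraries, so new libraries are the best route to 15x. NanoDrop also counts RNA and contaminants, and can greatly overestimate DNA. Resequencing the existing libraries would mostly add duplicates.

1. Measure 1 to 2 µl of each affected extract, and a few good ones, by Qubit dsDNA assay. Much lower readings in the affected samples would confirm low input.
2. If concentrations are similar, check for degradation on a TapeStation and review the NanoDrop ratios. A 260/230 well below 1.8 suggests inhibitors, which a bead cleanup usually removes.
3. Send us the sample IDs so we can check plate positions, library yields and PCR cycles. Clustering by row or column would suggest a preparation fault on our side.

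Where about 20 ng or more remains, we would use a low-input ligation kit with roughly 6 to 8 PCR cycles, reducing fragmentation for degraded DNA. For weaker samples, re-extract from 10 to 20 mg of leaf with RNase treatment and a small elution volume, practising on an unaffected sample first.

We would check complexity with a shallow run before sequencing deeply. Your existing 5x still counts, so aim for another 10 to 12x, marking duplicates per library before combining. Any samples that still fall short can be analysed using genotype likelihoods.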